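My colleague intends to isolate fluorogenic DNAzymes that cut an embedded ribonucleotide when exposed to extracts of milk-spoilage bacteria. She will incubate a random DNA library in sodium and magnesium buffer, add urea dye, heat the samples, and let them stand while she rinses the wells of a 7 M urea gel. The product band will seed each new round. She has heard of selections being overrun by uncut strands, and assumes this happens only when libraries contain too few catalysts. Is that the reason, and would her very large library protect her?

She should get the salt out before loading. That means chelating with EDTA, precipitating with ethanol and dissolving the DNA in 7 M urea buffer with no salt added. She should rinse the wells first, then heat for five minutes at 90 °C and load directly from the block.

Cations make some intact guanine-rich strands fold within minutes of cooling. These hold their shape in the gel, run with the product and get amplified. That much is clear. Why they sometimes overrun a pool is less settled. Omitting chelation and precipitation is the stronger suspect, while having few catalysts might play a part. A large library is thus no assurance, and her plan supplies both the salt and the wait.

Once a band emerges, she should run one reaction prepared both ways, with markers. If desalting moves signal from product to full length, that indicates folding. She should also verify both fragments, using a different label on each side of the cut. I would approve the selection with these changes, and hold off milk testing until both fragments are seen.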